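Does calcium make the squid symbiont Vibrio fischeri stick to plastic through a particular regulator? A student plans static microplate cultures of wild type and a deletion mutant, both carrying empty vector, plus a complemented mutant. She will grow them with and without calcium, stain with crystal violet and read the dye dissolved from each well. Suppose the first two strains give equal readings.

**Does this rule out the regulator?**
No. In static cultures of one Shewanella algae strain, an empty vector raises baseline biofilm enough to hide a roughly twofold response in whole-well totals.

**Should she assume her vector does likewise?**
Its effect in Vibrio is unsettled, so she should assume neither interference nor neutrality.

**What should she do?**
She should add plasmid-free wild type and mutant, with and without calcium, and inspect bottoms and air–liquid rings separately before dissolving the stain. If only the plasmid-free pair differs, she should report a phenotype and leave complementation unresolved.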